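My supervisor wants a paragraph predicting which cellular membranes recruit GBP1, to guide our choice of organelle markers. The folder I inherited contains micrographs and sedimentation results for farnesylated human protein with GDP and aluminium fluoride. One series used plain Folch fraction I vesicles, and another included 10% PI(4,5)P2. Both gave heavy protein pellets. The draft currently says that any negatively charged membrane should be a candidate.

That prediction assumes these vesicles were coated. More likely, GBP1 tucked its farnesyl tails into its own sedimenting discs and stacks. Anionic Folch recruits it poorly even with PI(4,5)P2 or phosphatidylserine added, whereas brain polar lipid extract or Folch containing 25% cholesterol supports binding. I'll strike the charge argument and look again for bare vesicles surrounded by polymers. Since labs disagree, I need to compare our lipids with those two mixtures by protein-to-membrane FRET and imaging. Even then, extracts alone won't tell me which organelle to choose.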